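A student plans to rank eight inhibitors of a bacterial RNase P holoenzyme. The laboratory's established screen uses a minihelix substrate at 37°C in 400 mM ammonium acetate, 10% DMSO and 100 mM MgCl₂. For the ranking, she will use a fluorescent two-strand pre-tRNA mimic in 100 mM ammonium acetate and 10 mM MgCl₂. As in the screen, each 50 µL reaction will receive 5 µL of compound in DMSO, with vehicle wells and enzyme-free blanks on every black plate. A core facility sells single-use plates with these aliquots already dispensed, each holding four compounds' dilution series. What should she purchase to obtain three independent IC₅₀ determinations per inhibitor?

Eight inhibitors at four per plate means two plates per run, so three independent runs need six plates. But those plates fix the solvent dose, since 5 µL in 50 µL is 10% DMSO, and I want to know whether the new assay tolerates that.

The established screen seems reassuring, yet it uses a minihelix with four times the salt and ten times the magnesium. Those conditions strongly stabilise RNA structure, whereas DMSO destabilises it. She is removing much of that support from the catalytic RNA while switching to a substrate whose two strands must stay annealed at low concentration and 37°C. The holoenzyme should work at 10 mM magnesium in water, but the screen does not establish that it will cleave this substrate there in 10% DMSO.

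If the strands separate, fluorescence could change without cleavage, depending on the labelling, or active enzyme could give little signal because its substrate has fallen apart. Vehicle wells and blanks would expose this, but only after she had bought the plates, and normalising cannot restore a lost assay window. Compound fluorescence worries me less for the purchase, because a steady offset drops out of reaction rates.

I cannot say that the assay will fail, since that depends on the duplex and enzyme, but the risk is substantial enough to delay the order. She should first use ordinary black plates to compare initial rates and enzyme-free baselines from zero to 10% DMSO with the new substrate and buffer.

If 10% preserves good activity and a stable baseline, she should buy six standard plates and run them as three independently prepared pairs. Otherwise, she needs six plates dispensed with smaller, more concentrated aliquots at a tolerated DMSO level. Until that short test is done, she should buy no predispensed plates.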